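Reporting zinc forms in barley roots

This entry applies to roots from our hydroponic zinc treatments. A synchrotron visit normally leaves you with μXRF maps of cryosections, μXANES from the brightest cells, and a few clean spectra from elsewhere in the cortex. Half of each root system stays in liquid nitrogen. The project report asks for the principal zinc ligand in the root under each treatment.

A hasty report would assign the hotspot ligand to the entire root because the cortex spectra agree.

1. Check each cortex point against the map histogram, because clean spectra often come from moderately enriched cells.
2. Record bulk XANES on the reserved half, kept frozen, because this includes dilute zinc that the points may have missed.
3. Compare hotspots with bulk using identical standards and calibration, because the dominant ligand can differ even when all points agree.
4. Report the bulk fit for the root, because points describe only the loadings sampled.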